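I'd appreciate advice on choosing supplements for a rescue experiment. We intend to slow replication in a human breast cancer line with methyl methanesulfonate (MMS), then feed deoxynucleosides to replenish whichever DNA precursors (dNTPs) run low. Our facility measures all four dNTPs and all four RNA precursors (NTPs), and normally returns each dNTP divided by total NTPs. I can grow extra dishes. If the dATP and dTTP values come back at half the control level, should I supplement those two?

First find out whether the NTPs went up. In some human cancer lines, MMS doubles or triples the major NTPs per cell. Should that happen in yours, both values could halve with no loss of dATP or dTTP. You would then be feeding adequate pools, and excess deoxynucleosides can themselves disturb replication.

1. Choose the lowest MMS dose that slows replication, and harvest treated and untreated dishes at the time you would begin the rescue.

2. In matched dishes, count the cells that exclude trypan blue. A total count includes damaged cells, which could make the pools look smaller than they are.

3. Measure DNA content by flow cytometry. Average pools can change simply because a different share of cells is copying DNA.

4. Ask the facility for absolute amounts of all eight nucleotides from every extract.

5. Add up the four NTPs and divide by the number of intact cells extracted. This is the number that matters most. If it is the same with and without MMS, use the facility's ratios. If it is higher or lower, divide each dNTP by the intact cell count instead.

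6. Compare treated with untreated. The fold change per intact cell equals the fold change in the ratio multiplied by the fold change in NTPs per intact cell. A halved ratio with doubled NTPs gives 0.5 × 2 = 1, meaning no change.

Some pools could even grow. In certain human lines, dCTP and dGTP rise soon after MMS, though results vary from lab to lab, so inspect all four in yours.

If a dNTP is markedly lower per intact cell, directly test ribonucleotide reductase, the enzyme that supplies them, and build the rescue trial around that pool. If all are maintained, or just one slips slightly, skip the supplements and investigate other reasons for the slowdown.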